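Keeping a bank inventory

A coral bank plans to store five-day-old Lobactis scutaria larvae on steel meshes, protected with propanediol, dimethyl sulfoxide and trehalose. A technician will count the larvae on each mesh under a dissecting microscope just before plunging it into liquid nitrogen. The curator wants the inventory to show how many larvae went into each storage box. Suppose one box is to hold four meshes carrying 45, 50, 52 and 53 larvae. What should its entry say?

Add the four counts and enter 200 larvae loaded.

Counting these larvae becomes difficult after vitrification and rewarming. The swimmers then look normal but have only about a third to a half of the usual volume, probably because larvae crack into pieces that keep swimming. A survival score could therefore include one animal twice, and needs size measurements beside it.

The technician, however, counts before cooling, and the entry makes no claim about survival. Later splitting or shrinkage cannot change how many larvae went in. Record the ordinary count for each mesh and total it by box.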